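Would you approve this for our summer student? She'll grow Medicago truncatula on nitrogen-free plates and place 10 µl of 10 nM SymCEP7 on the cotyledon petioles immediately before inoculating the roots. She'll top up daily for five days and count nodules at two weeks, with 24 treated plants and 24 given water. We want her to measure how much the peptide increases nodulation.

Yes, she can run it as written. Petiole treatment goes wrong when people carry over the 1 µM used on roots, which decreases nodule number when applied to the shoot. Her solution is 10 nM, within the 10 pM to 10 nM range that increases it, and starting at inoculation is early enough for this route.

Have her top up the water droplets on the same schedule as the peptide. At two weeks, she should report the difference in mean nodules per plant, with a confidence interval, as the peptide's effect.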